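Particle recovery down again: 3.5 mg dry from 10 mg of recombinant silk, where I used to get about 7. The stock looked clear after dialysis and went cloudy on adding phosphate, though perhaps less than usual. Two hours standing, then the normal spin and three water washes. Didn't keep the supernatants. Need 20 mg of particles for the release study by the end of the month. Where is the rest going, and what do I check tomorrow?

My best bet is that it stays soluble and leaves in the first supernatant, given the weaker clouding. Tomorrow, run a small batch, keep every fraction, and check these in order:

- Measure the stock's A280 after spinning. Dialysis can dilute or lose protein, so reconcentrate if it's low.
- Check the first supernatant by A280. If protein remains after a harder spin, remake the phosphate (typically 2 M, pH 8) and try standing overnight.
- Respin the supernatant and washes at about 17,000 g for 30 minutes. A pellet means you need harder spins. Dissolved protein in the washes suggests the particles need longer in phosphate.

At 35% recovery, 20 mg takes about 57 mg of silk, so set aside 70 mg now as insurance.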